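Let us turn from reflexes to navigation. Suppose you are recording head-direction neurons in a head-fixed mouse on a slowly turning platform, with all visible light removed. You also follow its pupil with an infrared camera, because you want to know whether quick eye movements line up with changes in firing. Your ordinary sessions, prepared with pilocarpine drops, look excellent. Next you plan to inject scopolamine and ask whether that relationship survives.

Remember that the iris has two opposing muscles. Pilocarpine drives the muscarinic sphincter, and scopolamine blocks that route, leaving a pupil your camera may lose. So you should also quiet the adrenergic dilator. Alongside pilocarpine, apply brimonidine 0.2%/timolol 0.5%, in which brimonidine reduces noradrenaline release. Do this in every session, including saline and baseline, because absorbed drops could themselves alter arousal and firing. The case for this pairing comes from reported experience alone, so check pupil size and alertness in a few scopolamine-treated mice in darkness before you collect neurons.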